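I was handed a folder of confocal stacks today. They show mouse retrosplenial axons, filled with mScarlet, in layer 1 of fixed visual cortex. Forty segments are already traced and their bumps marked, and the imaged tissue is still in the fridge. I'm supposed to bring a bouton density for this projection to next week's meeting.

I could divide bumps by length this afternoon, but mScarlet only tells me where the axon is fat. A parked mitochondrion would get counted, and a synapse on a slender stretch wouldn't. Dropping small bumps won't rescue me, since large ones can lack synapses too.

So I need two numbers: p, how many of our marks are synaptic as a fraction, and s, what fraction of the real presynaptic sites we marked. Then I multiply the raw density by p/s.

Can I look them up? Not safely. Losing about a third of the marks is plausible for cortical axons, but some thalamic axons lose hardly any. The evidence is patchy, with pathway and method tangled together, and my projection is a different one anyway.

I'll ask whether the stored tissue is fit for volume electron microscopy and has vessels we can register on. If so, I'll check these very axons, scoring both bumps and shafts.

For next week, my slide will say "raw varicosity density". Beside it goes a sensitivity range, with p of 0.5–0.95 and s of 0.75–1 flagged as my assumptions. That spans about 0.5–1.3 times the raw value.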